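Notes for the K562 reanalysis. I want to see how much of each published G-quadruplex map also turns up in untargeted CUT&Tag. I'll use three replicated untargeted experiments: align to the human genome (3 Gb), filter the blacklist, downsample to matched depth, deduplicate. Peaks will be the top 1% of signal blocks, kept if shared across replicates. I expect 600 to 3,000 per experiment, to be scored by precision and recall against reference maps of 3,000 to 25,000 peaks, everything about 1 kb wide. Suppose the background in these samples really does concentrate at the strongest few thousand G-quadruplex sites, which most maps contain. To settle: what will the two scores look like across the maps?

Let's ride along with a Tn5 molecule. We enter a permeabilised nucleus with no specific antibody to hold us anywhere, and during the incubation we linger on exposed DNA. The salt washes remove most of us, but when magnesium arrives, the survivors tag wherever they sit. Open, GC-rich promoters are favoured, and these also hold many strong G-quadruplex sites. Whether a quadruplex stays folded through the waits hardly matters to us, since the tag records only our position.

Could those tags be too sparse to give reliable peaks? Downsampling will lose marginal sites, and the top 1% rule calls something even in noise. But scattered tags rarely recur across replicates, and we are supposing real concentration at a few thousand sites. We therefore mainly lose sensitivity, while the retained peaks stay on those sites.

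Could chance explain the overlap? Even 25,000 peaks of 1 kb cover only 25 Mb, or about 0.8% of the genome. Allowing for our own peak width, roughly 2% of random peaks would touch that map, which is far too little to matter.

Now we count. Precision is the fraction of our peaks found in a map, and recall is the fraction of that map we recover. With similar widths, matches are about one to one, so recall is roughly precision times our peak count divided by the map's count. Our 600 to 3,000 peaks can recover at most 20–100% of a 3,000-peak map, but only 2.4–12% of a 25,000-peak map.

We should see high precision across most maps, perhaps dipping for the smallest, and recall that falls roughly inversely with map size and rises with our peak count. At an illustrative 80% precision, 1,500 peaks give 40% recall against the smallest map and about 5% against the largest. Low recall there is compatible with the map's strongest sites all appearing without targeting.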